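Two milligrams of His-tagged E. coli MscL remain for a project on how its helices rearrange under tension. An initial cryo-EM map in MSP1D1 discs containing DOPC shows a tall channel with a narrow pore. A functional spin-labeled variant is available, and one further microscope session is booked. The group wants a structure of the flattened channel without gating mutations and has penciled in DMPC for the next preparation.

Each particle image captures one conformation, so the sample must contain plenty of expanded channels before it is frozen. Their odds are exp(−ΔG/kT), with ΔG ≈ ΔG₀ + ΔG_mismatch − γΔA. Here ΔG₀ is the intrinsic cost of expansion, γ is tension and ΔA is the area gained.

Choosing DMPC addresses only mismatch and assumes that lipids keep their bulk thickness. A scaffold, however, fixes the area. If it captures too few lipids, they must spread, changing both thickness and tension. This may explain why long DSPC, assembled far below its 55 °C melting point, favors expanded MscL while DMPC leaves it closed. The mechanism is unproven, the evidence covers one channel, and merely chilling DMPC does not work.

1. Replace DMPC with DSPC, keeping DOPC as the control. Dissolve each in buffer with 20 mM cholate and 0.05% DDM.
2. Mix protein, untagged MSP1D1 and lipid near a 1:1:80 molar ratio, and incubate for 40 minutes at room temperature. Heating or extra lipid might weaken the effect, though neither has been tested.
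3. Add adsorbent beads overnight at 4 °C, then isolate loaded discs on nickel resin.
4. Measure DEER on labeled preparations, using power scaling to limit multispin artifacts. Each pentameric state contributes two distances.
5. Expansion moves probability away from the simulated closed distribution Q. Normalize Q and the measured P to sum to one. Calculate their overlap, Σ√(PQ), and earth mover's distance, Σ|F_P − F_Q|Δr, where F is cumulative probability and Δr is bin width. Proceed when overlap is reproducibly lower, and distance higher, than for DOPC.
6. Collect as many movies as possible, because expanded particles vary. Classify without symmetry first, seeking squat side views and wider pores. Expect to place helices but not side chains.
7. Verify by hydrogen-deuterium exchange, looking for greater uptake near the pore entrance.

Report the structure as expanded or possibly subconducting. Its pore will probably be under a nanometer wide, whereas full opening requires nearly three.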